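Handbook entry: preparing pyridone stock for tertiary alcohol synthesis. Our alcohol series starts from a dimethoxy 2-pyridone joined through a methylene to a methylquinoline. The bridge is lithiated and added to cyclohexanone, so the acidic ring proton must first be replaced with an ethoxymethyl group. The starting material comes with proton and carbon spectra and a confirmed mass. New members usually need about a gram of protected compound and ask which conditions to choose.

Use diisopropylethylamine (DIPEA) in DMF, and leave out silver. Despite the textbook rule, silver carbonate can send chloromethyl ethyl ether entirely to nitrogen.

1. Dissolve a small portion at 0.3 M in dry DMF, because less polar solvents encourage N-alkylation.
2. Add 2 equivalents of DIPEA and 3 of chloromethyl ethyl ether. Work in the hood, since this reagent is a volatile carcinogen.
3. Stir for 3 hours at room temperature, dilute with water and extract into ethyl acetate. Measure the crude ratio by NMR, because these conditions have little precedent across substrates. Adjust solvent polarity first if it disappoints.
4. Chromatograph, beginning with 9:1 hexanes/ethyl acetate, as roughly a fifth may still be N-isomer.
5. Keep the product whose acetal carbon lies near 91 ppm. A signal at 71–78 ppm points to nitrogen, which HMBC cross-peaks to both neighbouring ring carbons confirm. Neither mass nor the methylene proton singlet settles this.
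6. Repeat the protection if you made the N-isomer. It can turn wine-purple with LDA and still give no alcohol, so tuning the lithiation is likely to waste material.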